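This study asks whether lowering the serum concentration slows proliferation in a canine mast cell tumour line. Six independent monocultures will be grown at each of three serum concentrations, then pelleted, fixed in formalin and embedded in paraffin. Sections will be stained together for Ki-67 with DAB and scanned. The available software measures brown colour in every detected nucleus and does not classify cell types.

The primary outcome will be the conventional labelling index, 100 × Ki-67-positive nuclei ÷ total nuclei.

We considered whether to accept only dark nuclei. That precaution is useful in excised mast cell tumours, where infiltrating granulocytes can stain weakly and reactive stroma can label, pushing automated scores upward. These pellets contain a single cell line, so neither source is present. A stricter limit would discard cycling tumour cells, and a count per mm² would partly reflect how tightly each pellet packed.

We will set one positivity threshold against a negative reagent control and apply it throughout. Weak, moderate and strong nuclear staining will all count. Folds and debris will be excluded, and an observer unaware of serum concentration will check detection against manual counts in sample fields.

Each culture will contribute one index. Serum groups will be compared by one-way analysis of variance, with residuals checked, and differences will be reported in percentage points with 95% confidence intervals.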